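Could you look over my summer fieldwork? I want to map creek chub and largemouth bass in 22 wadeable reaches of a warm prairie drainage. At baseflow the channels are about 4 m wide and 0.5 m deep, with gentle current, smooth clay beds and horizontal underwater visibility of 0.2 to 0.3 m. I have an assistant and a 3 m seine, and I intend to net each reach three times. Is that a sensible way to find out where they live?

Yes, go ahead with the seine. It becomes a questionable choice when visibility is around 1 m or better, because snorkelers can then find open-water chub and bass more reliably. You can see only 0.2 to 0.3 m, so most fish would be gone before an observer could identify them. Your streams call for capture.

Mark out reaches of 100 to 200 m and haul through all the wadeable habitat, keeping the lead line on the bed and the effort consistent. Complete all three visits within the summer baseflow period. Each time, record the species caught along with clarity, depth, velocity and temperature.

Then fit an occupancy model, letting the logit of detection depend on species and those measurements, including depth squared. Nets miss fish in muddy water too, so use the estimated per-visit detection p to calculate (1 − p)³, the chance that three independent visits all fail at an occupied reach. Look at its uncertainty interval, and add visits or another capture method if either species could easily have been overlooked.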